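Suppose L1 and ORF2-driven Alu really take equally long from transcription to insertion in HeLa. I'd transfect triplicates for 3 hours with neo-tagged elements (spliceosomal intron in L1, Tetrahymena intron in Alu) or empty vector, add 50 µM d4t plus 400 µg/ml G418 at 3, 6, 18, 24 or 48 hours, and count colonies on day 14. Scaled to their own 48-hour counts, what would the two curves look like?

Let's start with what a colony records. Stavudine (d4t) stops further reverse transcription, so each point counts cells that made a working neo copy by roughly that time. Dividing by the 48-hour count removes any constant difference in efficiency, so we need only worry about differences that change with time.

The introns are one candidate, since one uses the spliceosome and the other splices itself. If they simply give different fractions of usable RNA, that cancels. A delay wouldn't cancel, but splicing lies between transcription and insertion, which we have supposed takes equally long. Even if we counted it separately, it would need to differ by several hours to show clearly on this schedule. Productive splicing generally takes minutes to tens of minutes.

Next, is the cutoff the same for both? The drug must be phosphorylated, and a new insertion must express neo before G418 does irreversible damage. But we have the same cells, the same ORF2 enzyme and a similar cassette to copy, so those lags should be largely shared. L1's greater length matters little, because a truncated copy containing the cassette still scores. Substantial escape from 50 µM d4t is unlikely and would show as colonies at 3 hours.

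Finally, the promoters differ, and scaling wouldn't remove very different expression profiles. However, both depend on the same plasmid delivery and on newly made ORF2, so I'd expect this to alter the slopes only modestly.

We should therefore see two roughly overlapping curves. Both should be near zero at 3 and 6 hours, begin rising around 18 to 24 hours, and reach 100% at 48 hours by definition, probably while still climbing. The exact onset depends on the shared delay, and empty vector should stay blank. A lead of many hours for either element would be hard to blame on the introns.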